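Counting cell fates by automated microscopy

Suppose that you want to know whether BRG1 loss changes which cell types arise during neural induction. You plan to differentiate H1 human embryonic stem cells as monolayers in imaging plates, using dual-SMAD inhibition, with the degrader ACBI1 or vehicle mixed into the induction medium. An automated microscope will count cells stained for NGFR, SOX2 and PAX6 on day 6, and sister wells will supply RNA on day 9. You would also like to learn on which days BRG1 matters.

Begin ACBI1 treatment 24 hours before induction, and continue it as the cells differentiate. This schedule produces neural crest cells and raises the dorsal markers PAX3 and MSX1. If the compound first arrives with the induction medium, or later, crest and dorsal markers stay at control levels, even though BRG1 is degraded rapidly. The microscope would count accurately and still give you a false negative.

1. On day −1, give the undifferentiated cells 0.5 µM ACBI1 or vehicle in TeSR-E8.
2. On day 0, dissociate them and seed the Matrigel-coated imaging wells and sister wells at 200,000 single cells/cm². Use STEMdiff Neural Induction Medium with SMADi, 10 µM Y-27632 and the same treatment.
3. Replace the induction medium, SMADi and compound every day until harvest.
4. On day 6, fix and stain the imaging wells. Count a cell as crest only if it has NGFR and lacks both SOX2 and PAX6. Expect a minority, on the order of one cell in ten.
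5. On day 9, measure PAX3 and MSX1 in the sister wells by qPCR.

To find the days that matter, build two series. In one, move the first dose while keeping the end of treatment fixed. In the other, always begin on day −1 and move the washout, allowing up to 24 hours for BRG1 to return. Score both outcomes, since they need different exposures. Washout on day 0 gives partial dorsal induction and no crest. Washout on day 1 gives full dorsal induction but less than half the crest, and washout on day 2 gives the whole crest population.

ACBI1 also removes SMARCA2 and PBRM1. To tie the result to BRG1, induce a SMARCA4 shRNA with 1 µg/ml doxycycline from 72 hours before induction onward, and look for a broadly similar shift in your images.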